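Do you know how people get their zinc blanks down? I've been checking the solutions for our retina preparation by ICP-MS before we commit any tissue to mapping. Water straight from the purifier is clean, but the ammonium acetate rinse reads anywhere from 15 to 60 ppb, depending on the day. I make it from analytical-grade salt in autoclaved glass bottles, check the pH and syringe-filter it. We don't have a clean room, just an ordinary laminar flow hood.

Mostly by cutting down what the solution touches. With clean water and a blank that varies by day, I'd suspect the autoclaved glass and its caps first, then the syringe and filter, then the pH electrode. Rubber plunger seals are a particularly well-known zinc source. The salt may contribute, but one lot should give a fairly steady baseline.

Switch to uncoloured polypropylene, LDPE or PFA bottles with unlined caps. Soak them at least overnight in 5 to 10% trace-metal-grade nitric acid, rinse five times with purified water and store them bagged. Make the rinse fresh and skip both autoclaving and filtering, since a brief final rinse needn't be sterile. Ammonium acetate comes out near pH 7 anyway, so check an aliquot and discard it. If you must filter, use a rubber-free syringe, flush it and a compatible filter with 1% nitric acid followed by plenty of water, and discard the first 10 mL of solution.

You can locate the source in one ICP-MS session. Dissolve some salt directly in a clean tube, then make a batch your usual way, sampling after the bottle, the pH check and the filter. Do this three times because the contamination is erratic, and acidify everything, including water blanks, to 1 to 2% nitric acid. Spike one sample with zinc to check recovery in that matrix.

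If the salt alone reads high, buy trace-metal grade or mix the rinse from high-purity acetic acid and ammonia. The fallback is Chelex 100, converted to the ammonium form so that you don't add sodium. Around 1 ppb or less is a reasonable target.

Your hood should be fine. Wet-wipe it, work on a clean plastic tray and use plastic forceps. Both nitrile and latex gloves can shed zinc, so rinse them and keep fingertips off wetted surfaces. Before committing retina, take a bare substrate through the whole preparation and map it, since that shows how much zinc actually dries onto the sample.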